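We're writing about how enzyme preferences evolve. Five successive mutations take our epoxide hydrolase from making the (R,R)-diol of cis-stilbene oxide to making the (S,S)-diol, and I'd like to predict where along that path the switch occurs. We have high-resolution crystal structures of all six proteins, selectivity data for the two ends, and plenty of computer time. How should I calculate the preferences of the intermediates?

People would usually ask first whether the mutations rearrange the fold, but your crystal structures cover that. I would look at the large groups attached exactly where the bond forms, because they can make finishing a reaction quite different from starting it. Any tally taken before the hardest stage includes candidates that will never get through. Pepper growers meet this when embryos cultured on sucrose yield plenty of plantlets, many of which have poor roots and die after potting.

The tempting method, counting near-attack conformations in molecular dynamics, amounts to counting plantlets. Your potting stage is the transition state, where the phenyl rings apparently meet their decisive clashes and need the right orientation to stabilize ring opening. Counts can err towards either enantiomer, so you could credit the switch to the wrong mutation.

Since even extensive counting can be no better than chance with this substrate, calculate the competing transition states directly. Cut equivalent clusters of 300–350 atoms from all six structures, including substrate, water, catalytic residues and pocket lining. Optimize both attacks with B3LYP-D3(BJ)/6-31G(d,p), then refine with a larger basis, solvation and zero-point corrections. Do the two ends first and require the known reversal. Then find where the gap changes sign, reporting any intermediate within your error, probably at least 3–5 kJ/mol, as unresolved.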